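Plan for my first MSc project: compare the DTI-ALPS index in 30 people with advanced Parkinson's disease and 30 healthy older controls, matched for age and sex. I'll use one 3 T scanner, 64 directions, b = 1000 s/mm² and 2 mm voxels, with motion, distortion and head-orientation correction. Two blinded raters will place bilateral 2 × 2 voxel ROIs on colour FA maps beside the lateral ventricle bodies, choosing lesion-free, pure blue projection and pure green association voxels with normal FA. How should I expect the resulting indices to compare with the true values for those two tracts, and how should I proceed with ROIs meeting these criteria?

Your index divides left-right diffusivity in the two regions by diffusivity along the other axis perpendicular to each tract. For an isolated, cylindrically symmetric bundle it would be about one, so anything adding left-right diffusion raises it.

Take illustrative axial and radial diffusivities of 1.4 and 0.4, in units of 10⁻³ mm²/s. A residual tilt of ten degrees adds only about 0.03 to one transverse value, and your orientation correction and colour criteria should keep tilts modest. Noise is largely averaged down by 64 directions and multiple voxels. Free water adds to both numerator and denominator, pulling the ratio towards one, but lesion-free ROIs clear of the ventricle limit that. Motion correction and blinding address the obvious procedural differences between groups.

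Crossing fibres are a larger matter. Callosal and other left-right fibres run through this region, and a 2 mm voxel readily contains more than one population. If they occupy a fifth of a projection voxel, simple averaging gives 1.2 along the tract, 0.6 left-right and 0.4 front-to-back. The transverse ratio becomes 1.5 without any perivascular contribution. Yet FA is still about 0.5 and the voxel remains pure blue, because colour shows only the principal direction. The same applies to green voxels, so both raters could agree perfectly on contaminated ROIs.

Even a five-point change in that crossing fraction shifts the ratio by roughly 0.12, enough to pass for a disease effect. Matching for age and sex won't cancel this if Parkinson's disease affects the crossing fibres.

You should therefore expect indices that probably overestimate the true tract values, possibly unequally between groups. Treat your ROIs as candidates, fit a crossing-fibre model such as ball-and-sticks, and retain voxels without a substantial second population, using a threshold fixed before unblinding. Report the conventional index alongside this one, with exclusions by group. Some inflation may remain because b = 1000 misses weak crossings, so a group difference would not by itself establish altered glymphatic function.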